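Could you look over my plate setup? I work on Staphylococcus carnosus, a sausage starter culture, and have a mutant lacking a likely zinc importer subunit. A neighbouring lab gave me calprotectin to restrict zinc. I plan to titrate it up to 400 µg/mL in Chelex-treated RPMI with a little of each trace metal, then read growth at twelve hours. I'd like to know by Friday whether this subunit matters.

A rushed run could wrongly tell you that the subunit does nothing. Calprotectin also captures manganese, so in your medium both strains may stall for a reason that no zinc importer can fix.

Put 25 µM manganese in every well of your primary titration and leave zinc out of the supplements. The parent can then benefit from scavenging residual zinc, while an importer mutant should lag. This has not worked uniformly across labs, so first try a few doses with and without manganese, including calprotectin-free wells to check that manganese itself is harmless.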